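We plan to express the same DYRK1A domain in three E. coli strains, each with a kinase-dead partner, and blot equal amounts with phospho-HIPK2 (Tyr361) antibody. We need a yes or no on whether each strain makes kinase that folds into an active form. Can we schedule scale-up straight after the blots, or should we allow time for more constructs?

A kinase-dead control removes all autophosphorylation at once, so it can't tell you where an antibody binds. That causes trouble when the band is given a residue's name. Your antibody also detects bacterial DYRK1A-Y321F, probably through other autophosphorylated tyrosines, so it can't by itself demonstrate Tyr321 phosphorylation.

Your decision, however, doesn't depend on a residue. Some of the signal may well come from other tyrosines, but in these bacteria a band that requires an intact active site still means that DYRK1A folded and worked. The answer is yes wherever the phosphate sits.

Book the scale-up without further constructs. Take forward any strain that gives a wild-type band and a blank kinase-dead lane at equal loading, and record that as tyrosine autophosphorylation, naming the antibody and leaving the site unassigned.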